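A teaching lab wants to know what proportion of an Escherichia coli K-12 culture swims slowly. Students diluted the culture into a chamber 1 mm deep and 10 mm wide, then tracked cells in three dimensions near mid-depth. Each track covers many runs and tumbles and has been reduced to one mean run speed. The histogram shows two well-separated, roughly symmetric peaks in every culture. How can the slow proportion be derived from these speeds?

Begin with what a per-cell average contains. Suppose a cell spends a fraction q of its recording at a low level L and the remainder at a high level H. Its average is

x = qL + (1 − q)H + noise.

A low x can therefore come from a lasting property of the cell or from a temporary spell that filled the recording. The second possibility matters in cell-sized traps, where capable swimmers can enter prolonged slow spells, possibly because walls hinder flagellar bundling. There, the low peak overcounts slow cells, and each trace must be examined in sliding windows.

These cells, however, were tracked in the middle of a millimeter-deep chamber, hundreds of body lengths from a wall. Confinement cannot be producing slow spells, and ordinary tumbles are already excluded from run speed. Each x measures how that cell swims freely, so the usual mixture calculation follows.

1. Let w be the proportion of slow swimmers. A randomly chosen cell is slow with probability w and fast with probability 1 − w.

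2. Represent biological variation and measurement error within each group by a Gaussian density, g_slow or g_fast, each with its own mean and standard deviation.

3. Add the two ways of obtaining a given speed: p(x) = w g_slow(x) + (1 − w) g_fast(x).

4. Enter one speed per cell and find the five parameters that maximize the sum of log p(x). Overlay the fitted curve on the histogram to check its shape.

5. If individual labels are wanted, divide the cells at the speed between the peaks where the weighted densities are equal.

6. Resample cultures, then cells within them, and refit to obtain an interval for w.

Report w as the slow-swimming proportion in this medium at the time of measurement.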